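When does finding nothing mean that nothing happened? Destroy serotonin fibres in a rat's orbitofrontal cortex, and three months later serotonin can be normal, probably through regrowth. An assay at that stage makes a successful lesion look like a failure.

Or search a brown bacterial culture for its pigment's precursor. The compound can peak at the first tinge of colour and then disappear, probably by oxidation, leaving you to infer the wrong pathway. Each sample postdates the event of interest, which brings me to your proposal.

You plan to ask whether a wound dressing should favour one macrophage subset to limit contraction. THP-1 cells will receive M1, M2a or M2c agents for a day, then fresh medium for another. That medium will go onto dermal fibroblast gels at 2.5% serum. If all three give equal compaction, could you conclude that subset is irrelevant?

Your collection also begins well after the stimulus, when a short response may be over. The vanishing precursor, for you, is the M1 burst of TNF-α, IL-1β and IL-18, which leaves with the first medium. Equal compaction would describe only second-day secretions, and you might abandon a useful dressing.

You have an extra difficulty, since first-day medium carries LPS and IFN-γ, which change compaction on their own. Please save it anyway, measure its secreted factors in three or more batches, and copy the mean concentrations with recombinant proteins in agent-free medium. Test whether restoring the agents makes each copy behave like its original. If not, look for missing factors or wrong doses. If so, compare the copies alone through 72 hours.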